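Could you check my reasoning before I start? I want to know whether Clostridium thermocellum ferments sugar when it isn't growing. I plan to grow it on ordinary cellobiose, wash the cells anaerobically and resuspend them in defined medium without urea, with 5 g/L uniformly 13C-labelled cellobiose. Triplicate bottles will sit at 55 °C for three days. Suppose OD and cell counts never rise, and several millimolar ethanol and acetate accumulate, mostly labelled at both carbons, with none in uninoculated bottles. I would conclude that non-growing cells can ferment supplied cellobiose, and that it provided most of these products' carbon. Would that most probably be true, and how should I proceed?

Washed fermentative bacteria commonly keep catabolising sugar when nitrogen is withheld, because their enzymes remain present and ATP is still spent on maintenance and other processes. Clostridium thermocellum grown on cellobiose already has the necessary machinery, and 55 °C suits it. For the conclusion to be wrong, either the products would need another source or growth would have to be hidden.

Stored glycogen, dead cells and carried-over substrate could all yield ethanol and acetate, but their original carbon would be unlabelled. Exchange with carbon dioxide mainly affects the carboxyl carbon of pyruvate, which is lost when acetyl-CoA forms. Products mostly labelled at both carbons therefore point to the supplied cellobiose. The uninoculated bottles exclude abiotic formation, and roughly 14 mM cellobiose can easily supply several millimolar products.

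Hidden growth is the stronger objection. Residual nitrogen, cysteine if present, or material from lysed cells might support some division balanced by death. However, appreciable growth on residual nitrogen should raise the counts, and recycling dead cells is inefficient, so it would probably support only a small dividing fraction. That fraction would have to make essentially all the products while the other cells did nothing, which is much less plausible than continued metabolism by the washed population. Cell enlargement without division should raise OD, which also stays flat. Sporulation or declining viability could stop fermentation early, but would not undo the evidence that it occurred.

The conclusion would very probably be true, with non-growing understood in the usual sense of no net population growth. Go ahead as planned, following OD, counts and labelled products in the triplicate bottles, and report the doubly labelled fraction of each product as the evidence that supplied cellobiose provided most of its carbon.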